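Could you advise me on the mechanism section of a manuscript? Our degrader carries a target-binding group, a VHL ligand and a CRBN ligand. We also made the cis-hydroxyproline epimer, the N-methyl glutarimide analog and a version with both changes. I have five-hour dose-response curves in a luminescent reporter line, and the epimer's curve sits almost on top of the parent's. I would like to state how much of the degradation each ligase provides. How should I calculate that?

Most people would subtract the epimer's activity from the parent's and assign the difference to VHL. That works only if both reach the same concentration inside cells. Inverting one stereocenter can raise exposure, and because the epimer still recruits CRBN, it can match or beat the parent even when VHL does substantial work. For now, your split is unresolved. Here is how to settle it.

1. Run the unchanged parent in matched wild-type, VHL-knockout and CRBN-knockout cells. This experiment matters most. If you lack knockouts, pretreat with 20 µM VH298 to block VHL or pomalidomide to block CRBN, verifying each blockade with a single-ligase degrader.

2. Collect time courses and fit the fraction remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)). Plot the rate constant λ against concentration, omit doses showing a hook effect, and take the plateau, λmax. If the knockout plateaus sum to the wild-type plateau, their proportions approximate the ligases' shares. VHL adds no detectable benefit only if both rate and potency survive its removal.

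3. Put parent and epimer side by side in the VHL knockout. Both depend on CRBN there, so a more potent epimer has an advantage unrelated to VHL.

4. Measure CRBN tracer displacement by NanoBRET in live and lysed cells, and calculate R = IC50(live)/IC50(lysed). Equal lysed values with a smaller R for the epimer suggest that more of it is available inside. Read before and after five hours, since the gap can grow.

5. Confirm that the epimer fails to degrade without CRBN, the N-methyl analog fails without VHL, and the double control fails everywhere. Measure protein, because target inhibition alone can reduce viability.

Evidence for the exposure effect is narrow and indirect, so let step 4 establish its direction and size for your compounds. Use several clones, as clonal differences can exaggerate knockout shifts.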